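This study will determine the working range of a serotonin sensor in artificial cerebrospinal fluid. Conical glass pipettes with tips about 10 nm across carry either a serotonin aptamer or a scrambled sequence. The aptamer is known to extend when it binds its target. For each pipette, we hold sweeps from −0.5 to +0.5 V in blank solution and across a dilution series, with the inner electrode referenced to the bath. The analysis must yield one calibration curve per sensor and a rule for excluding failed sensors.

The conventional endpoint would be the current at negative bias, because it is largest. We will not use it, since it could exclude working sensors. Expansion dilutes the DNA's fixed charge, weakening rectification and reducing that current, but probably also lets ions move more freely, restoring it. On the low-current branch, both changes increase the current.

**Primary endpoint.** After confirming that positive bias gives the smaller current, we will calculate 100 × (I/Iblank − 1) at +0.5 V. We predict an increase with serotonin.

**Quality checks.** The index r = log10(|I(+V)|/|I(−V)|) should start near −0.5 and become less negative with dose. Scrambled controls should show no trend. No sensor will be excluded merely for a flat response at negative bias.

**Working range.** We will take the range from the observed curve without imposing a binding isotherm, because saturation may occur far below the solution dissociation constant.

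**Limitations.** This reasoning has support from few aptamers and one pipette design. We will therefore report both branches, showing how complete the cancellation is.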